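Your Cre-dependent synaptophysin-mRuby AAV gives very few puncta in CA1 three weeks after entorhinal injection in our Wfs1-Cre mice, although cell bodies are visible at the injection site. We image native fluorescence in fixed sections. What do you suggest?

I would first immunostain spare sections for mRuby. Visible somata show that the vector is expressing, but native fluorescence in small terminals is often too dim after fixation. Choose an antibody validated for your mRuby variant, because many anti-RFP antibodies raised against DsRed or mCherry recognize it poorly. Start around 1:500 overnight at 4 °C with 0.3% Triton, use a far-red secondary, and include an uninjected section.

These are the causes I would consider, in order:

1. The puncta are present but hard to detect. Wfs1-positive island cells terminate in a narrow band in stratum lacunosum, near the radiatum border, which is easy to miss at low power. Take confocal stacks there with a 60× or 63× oil objective at about 0.3 µm steps, setting exposure on CA1 itself. Survey the whole series, since a small injection labels only part of the hippocampus. For future tissue, limit postfixation in 4% PFA to between four hours and overnight.
2. Too few of the right cells are transduced. Look for clusters in medial entorhinal layer II across several sections, and confirm them with Wfs1 or calbindin staining. If cells are sparse or mainly in the neighboring parasubiculum, check your coordinates with dye, then try 200 to 300 nL at about 5 × 10¹² vg/mL from a fresh aliquot. Check the dentate molecular layer too, since more ventral Wfs1 cells may project there. If the puncta are there, aim more dorsally, near DV −3.3 mm at AP −4.85 and ML +3.45.
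3. Three weeks is a little early. The fusion protein must accumulate in distant terminals, so allow five to six weeks for any remaining animals.

One staining run covering both the injection site and hippocampus should separate these. If a CA1 band appears, detection was the problem and your existing tissue is usable. Few labeled islands point to targeting or dose, while well-filled dorsal islands with faint terminals favor waiting longer.

If it remains sparse, coinject a Cre-dependent cytosolic GFP, or switch to a vector carrying both membrane GFP and synaptophysin-mRuby. The green axons will show whether the projection is labeled and exactly where to look for boutons.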